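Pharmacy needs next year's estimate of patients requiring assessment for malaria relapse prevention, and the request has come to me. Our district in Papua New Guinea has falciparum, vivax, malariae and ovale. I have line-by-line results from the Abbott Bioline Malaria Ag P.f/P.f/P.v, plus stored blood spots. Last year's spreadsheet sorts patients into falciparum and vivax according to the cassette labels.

Ovale relapses too, and I may be missing it. Like malariae, it apparently tends to light only the "falciparum" pLDH line on this kit, so the spreadsheet would file it under a species that doesn't relapse.

I'll move every such result to "malaria positive, species unresolved", with no default to falciparum. Four-species PCR on those spots will tell me which ovale patients to recall and add to the vivax count. Since other laboratories' findings vary, I'll compare our line patterns with PCR species before giving pharmacy a number.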